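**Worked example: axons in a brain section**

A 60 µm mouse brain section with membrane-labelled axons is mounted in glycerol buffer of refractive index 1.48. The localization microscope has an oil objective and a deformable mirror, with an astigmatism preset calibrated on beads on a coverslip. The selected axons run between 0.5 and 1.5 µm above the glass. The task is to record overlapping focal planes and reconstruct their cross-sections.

An astigmatism preset becomes unreliable when the focus lies tens of micrometres inside a sample whose index differs from that of the oil. Higher-order spherical aberration then survives correction and makes spots too round. In that case, the amplitude must be raised with depth, using simulations to keep the calibration curve constant.

Here the axons lie within 1.5 µm of the glass. The mismatch error scales with the distance between coverslip and molecule, so very little accumulates, however thick the section is. The existing preset and calibration are appropriate, and the standard procedure applies.

1. Confirm the bead calibration. With the preset applied, step the stage through focus, fit the widths wx and wy, and plot wx − wy against z. Note the range over which each value corresponds to a single height.
2. Mount the section, find the coverslip surface and focus on the chosen axons.
3. Start the dyes blinking and optimize the mirror to remove any remaining aberrations.
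4. Add the usual astigmatism preset. Check that spots elongate in perpendicular directions above and below focus.
5. Record planes spanning the axons, spaced closely enough that their usable z ranges overlap.
6. Fit each spot for position and widths, reject poor fits, and read z from the bead curve. Discard values outside its usable range.
7. Correct drift using fiducial markers or image cross-correlation. Account for focal shift when converting stage positions to sample heights, and merge the planes.
8. Inspect the volume. Structures shared by adjacent planes should coincide, and axons wide enough to be resolved should appear hollow.

The cross-sections can then be read from the merged volume in the usual way. As with any reconstruction, reported diameters should take account of label size and localization precision.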